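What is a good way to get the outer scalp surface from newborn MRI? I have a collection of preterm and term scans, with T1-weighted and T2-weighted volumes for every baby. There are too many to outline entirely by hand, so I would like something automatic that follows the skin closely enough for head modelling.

Work from the T1 alone. Supplying T2 too can make Betsurf's scalp errors about twice as large, and term babies are affected along with preterm ones. On uncropped, undistorted scans, pick the threshold maximising w0 × w1 × (m0 − m1)², where each w is the fraction of voxels on one side and each m their mean intensity. Fill in three planes and extract a one-voxel boundary. Expect averages like T1-only Betsurf's, with much smaller worst misses. This has not been widely validated, so trace several heads and compare 95th-percentile and maximum distances as well as means.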